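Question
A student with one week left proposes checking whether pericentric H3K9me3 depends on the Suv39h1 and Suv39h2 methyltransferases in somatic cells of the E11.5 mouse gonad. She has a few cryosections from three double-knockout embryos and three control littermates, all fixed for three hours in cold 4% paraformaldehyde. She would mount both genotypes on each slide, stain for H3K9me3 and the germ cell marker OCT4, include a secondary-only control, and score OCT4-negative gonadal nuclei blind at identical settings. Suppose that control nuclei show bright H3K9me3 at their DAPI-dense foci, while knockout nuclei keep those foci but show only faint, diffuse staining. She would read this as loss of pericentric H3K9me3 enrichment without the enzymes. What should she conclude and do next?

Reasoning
Her reading would be wrong if knockout nuclei could lose their bright spots while keeping pericentric H3K9me3. The simplest way would be for the chromocenters to disperse, spreading the same mark over a larger volume. But the DAPI-dense foci remain, so the structures are there to be scored and the enrichment is what has gone.

A staining failure could also give faint, diffuse signal. However, both genotypes share each slide, were fixed alike and are imaged at identical settings, and the controls stain brightly. One badly preserved embryo could mislead her, but that is an unlikely explanation for a pattern that follows genotype across three embryos each. Blind scoring guards against selective choice of nuclei. Masking of the epitope in compact chromatin is also unconvincing, because the antibody reaches the dense foci in controls after the same mild fixation.

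Could she be comparing different cell types? OCT4 marks germ cells at this stage, so scoring negative nuclei within the gonad is a suitable way to select somatic cells. An occasional missed germ cell would not explain a general loss of foci. The secondary-only control addresses background from the detection step, and such background would hardly produce spots only in controls.

The remaining diffuse signal does not undermine the result. Other enzymes, including SETDB1, are known to deposit H3K9me3 elsewhere in the genome, and some antibody background is possible. Her claim concerns pericentric enrichment, so it does not require the mark to vanish from the nucleus. It also agrees with the established role of the Suv39h enzymes in other mouse cells, which is background knowledge that adds to my confidence.

None of these alternatives survives well enough to deserve her scarce sections. With the result described, she can conclude with high confidence that pericentric H3K9me3 enrichment in E11.5 gonadal somatic cells depends on Suv39h1 and Suv39h2, taken as a pair. She should carry out the staining as proposed, summarize the scores by embryo, and use the rest of the week to write it up.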